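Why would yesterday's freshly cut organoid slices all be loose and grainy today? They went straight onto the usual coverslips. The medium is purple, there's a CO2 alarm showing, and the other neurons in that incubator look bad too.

The incubator has almost certainly lost its CO2. Purple medium means the bicarbonate buffer has gone alkaline, and hours at pH 8 or above would explain both the disintegrating slices and the sick neurons. I wouldn't change the coverslips or cutting routine.

Move everything to a working incubator now and replace the medium with warm, CO2-equilibrated medium, using gentle half changes for attached neurons. Then check for an empty cylinder, closed valve, disconnected line or badly sealed door. If the supply is fine, test the chamber with an independent CO2 meter. A dish of fresh medium should return to red within a couple of hours once gas is restored. If there is no spare incubator, HEPES-buffered medium at 37°C will buy you a few hours.

Grainy, loose slices are probably dying, so run calcein and propidium iodide on one or two, looking below the cut surface, where some death is normal. Give any that remain compact with smooth edges 48 hours to recover, but use them only for pilot work.

Plan to recut onto freshly coated coverslips once CO2 has held at 5% overnight. If the parent organoids shared that incubator, give them about a week and check their health first. Tell the other users too, and save the alarm log so everyone can flag the exposed cultures.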